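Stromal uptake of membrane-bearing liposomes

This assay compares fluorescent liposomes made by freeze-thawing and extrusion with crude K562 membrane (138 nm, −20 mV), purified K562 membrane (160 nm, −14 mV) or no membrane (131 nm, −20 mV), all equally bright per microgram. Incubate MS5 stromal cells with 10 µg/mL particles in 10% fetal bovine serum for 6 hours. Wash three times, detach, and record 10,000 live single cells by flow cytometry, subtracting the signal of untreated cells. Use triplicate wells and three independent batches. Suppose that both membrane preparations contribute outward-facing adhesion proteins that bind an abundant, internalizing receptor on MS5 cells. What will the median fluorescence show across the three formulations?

Flow cytometry reports the fluorescence each cell retains after washing and detachment. Because the particles are equally bright per microgram, that signal tracks the amount bound or internalized. Bare liposomes enter by relatively slow, nonspecific endocytosis, whereas particles displaying adhesion proteins can attach to the abundant receptor and be carried inside throughout the 6 hours.

Could size or charge produce a similar difference? The crude membrane particles and bare liposomes have the same zeta potential and differ by only 7 nm. The purified particles are about a fifth larger than the bare ones and 6 mV less negative, but all three are moderately anionic, fall in the same size range for endocytosis and sit in the same serum. These differences should matter little beside binding to an abundant, internalizing receptor.

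Median fluorescence will therefore be clearly higher for both membrane formulations than for bare liposomes, which will give a lower signal above background. The order of crude and purified will depend on which displays more functional adhesion protein per particle.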